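A pharmacologist would assume that an effective carbon monoxide drug measurably raises the gas in its target organ. It needn't, probably because the assay also counts a large, variable natural pool that swallows the brief addition.

Likewise, averaging a catalogue of unstable yeast transcripts shows a mild dip in DNA packaging at their ends. The dip belongs mainly to a minority, possibly misclassified, and looks general only through pooling. Both measurements blur what one component does.

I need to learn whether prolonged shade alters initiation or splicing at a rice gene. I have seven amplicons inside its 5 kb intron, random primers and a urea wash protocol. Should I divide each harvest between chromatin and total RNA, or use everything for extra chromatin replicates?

My amplicons would count nascent RNA together with any excised lariats left on chromatin. This second pool could do worse than dilute. Slowly degraded lariats weight the 3' end, opposing the nascent gradient, so faster splicing could give a flat ratio that I'd blame on initiation. That's unlikely in typical long mammalian introns, and only a suspicion in rice.

I'll divide the harvests. I can't sort molecules like catalogue entries, so I'll fit both profiles with a lariat term and a retained fraction. Before reading ratios, I'll inspect the calibrated total RNA profile of unshaded plants. A 5'-to-3' decline means degradation outruns elongation, making a rising shade/control total RNA ratio evidence for slower splicing. With a climbing control profile, it suggests faster splicing.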